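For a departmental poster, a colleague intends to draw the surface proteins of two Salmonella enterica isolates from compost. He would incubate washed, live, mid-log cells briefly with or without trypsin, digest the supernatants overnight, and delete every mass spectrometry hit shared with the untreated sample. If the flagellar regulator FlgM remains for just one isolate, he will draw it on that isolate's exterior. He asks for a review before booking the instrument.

FlgM is a secreted protein, and that should catch a reviewer's eye. In washed, mid-log Salmonella enterica, it appears after brief trypsin treatment yet goes undetected in controls, even after overnight digestion. This is consistent in some strains and barely seen in others, and the secreted Sip proteins also do it in some strains. Deleting shared hits assumes equal secreted background, so it would put FlgM in the drawing whether or not it belongs there.

He should do the following for each isolate, using settings that are workable though not necessarily optimal.

1. Divide one washed culture. Incubate each portion in 1 mL phosphate-buffered saline (PBS) for 15 minutes at 37°C, one with 2 µg trypsin and one without.
2. Pellet the cells and pass each supernatant through a 0.2 µm filter.
3. Combine 0.5 mL of each filtrate with 0.5 mL PBS and 2 µg fresh trypsin, and digest for 20 hours at 37°C.
4. Remove the enzyme with a 10 kDa spin filter and identify the peptides by mass spectrometry.
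5. Annotate hits as surface-anchored, secreted or cytoplasmic. Inspect ribosomal proteins and elongation factor Tu for evidence of lysis.
6. Before deleting anything, set the known secreted proteins from the two portions side by side.

That last comparison decides the analysis. Secreted proteins at similar levels can be subtracted normally. If none appear in either portion, he must confirm that the isolate secretes them before the comparison means anything. If they appear only with trypsin, subtraction cannot be trusted for location, and the poster should describe them as showing protease-dependent recovery. He can still say that the isolate makes them. Surface candidates need separate confirmation, such as antibody staining of unpermeabilised cells.

"Will doing all that definitely tell me where FlgM is?" he might ask.

No. The comparison reveals when subtraction is unsafe, but it neither repairs the control nor locates the protein. That takes the independent test, so leave FlgM off the drawn surface unless the staining supports it.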